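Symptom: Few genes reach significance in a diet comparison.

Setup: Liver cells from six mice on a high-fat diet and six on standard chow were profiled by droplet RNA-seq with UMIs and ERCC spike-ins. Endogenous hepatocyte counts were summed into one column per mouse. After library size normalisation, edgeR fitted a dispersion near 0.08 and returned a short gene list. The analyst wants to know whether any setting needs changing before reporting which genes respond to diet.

Diagnosis: Nothing here suggests a fault. Fitted dispersions mislead when they serve as the technical baseline for finding variable genes among individual droplets. Spike-ins can be noisier than endogenous genes, raw counts carry depth differences, and cells contribute biology, so a fit can sit too high. For that job, one drops the ERCCs and calculates Poisson noise from each droplet's total. Labs differ on how well that holds, so it needs checking against a uniform RNA control.

In this table, however, each column is a mouse. A diet effect must stand out against ordinary differences between animals, so the dispersion ought to include them. A Poisson model would produce many false positives.

Action: Keep the fitted model, variance = μ + φμ², where μ is the expected count and φ is the dispersion. Filter weakly expressed genes, normalise, estimate dispersions with diet in the design, and run the quasi-likelihood test. Inspect a sample ordination for outliers or batch effects. If it looks sound, report the genes passing your false discovery threshold, however few.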